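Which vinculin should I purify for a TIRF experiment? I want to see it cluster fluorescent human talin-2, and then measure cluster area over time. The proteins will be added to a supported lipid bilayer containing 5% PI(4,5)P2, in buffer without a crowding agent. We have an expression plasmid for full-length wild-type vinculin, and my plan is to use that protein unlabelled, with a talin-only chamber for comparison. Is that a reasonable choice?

Yes, purify the wild type. It clusters talin-2 on supported bilayers containing 5% PI(4,5)P2, and it needs no crowder to do so.

The choice of construct becomes a problem in a different experiment, where vinculin alone has to drive talin-2 into droplets in crowded, low-salt solution. There, wild type fails, as do the D1 fragment and vinculin with just one of its two head–tail contacts disrupted. People doing that experiment need the full-length protein with both contacts disrupted, using N773A/E775A together with K944Q/R945Q/K1061Q. Your proteins will be on a PI(4,5)P2 membrane, where that requirement does not apply, so there is no need for extra cloning.

Your labelling choice is also right. SNAP-labelled vinculin can alter condensation on membranes, so talin is the better place for the dye. Keep the talin concentration, buffer and imaging settings the same in both chambers, add vinculin to one, and record matching time courses. Apply the same segmentation threshold to each and go ahead with your cluster area measurements.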